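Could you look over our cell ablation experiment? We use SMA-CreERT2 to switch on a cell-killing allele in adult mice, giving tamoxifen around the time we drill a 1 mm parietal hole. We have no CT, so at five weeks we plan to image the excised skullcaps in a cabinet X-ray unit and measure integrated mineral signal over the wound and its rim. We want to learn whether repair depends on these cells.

Most new bone in this wound, approximately 60%, forms against the dura, and your driver will spare nearly all the cells there. A radiograph superimposes that bone and the old cortex on the layers you deplete, potentially concealing a substantial loss.

First, locate recombination in injured reporter mice dosed identically. After imaging, decalcify the skullcaps and section across the wound center. Trace outer, leading-edge and dural new bone individually. Your main test should compare ablated and control animals at the labeled sites, using per-mouse means. Keep dural bone for internal comparison and radiographs as supporting data.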